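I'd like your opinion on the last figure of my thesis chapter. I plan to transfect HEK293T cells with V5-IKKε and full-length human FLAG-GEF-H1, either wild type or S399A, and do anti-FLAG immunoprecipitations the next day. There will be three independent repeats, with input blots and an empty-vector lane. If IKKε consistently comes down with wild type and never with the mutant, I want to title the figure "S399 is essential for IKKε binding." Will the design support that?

Add S886A and S399A/S886A to the experiment, and plan on a different title. You should get the blank lane you expect, but S399A loses IKKε binding at least partly because it raises phosphorylation at the inhibitory site S886. The double mutant binds IKKε, so S399 is not essential. Repeats and input blots would only show that the loss is reproducible and is not due to poor expression.

Here is how I would build the figure.

1. Introduce S886A into both existing GEF-H1 plasmids, and verify them by sequencing.
2. Transfect all four baits with V5-IKKε in parallel, keeping your empty-vector control and three repeats.
3. Lyse with protease and phosphatase inhibitors, save inputs, and process the precipitations together.
4. Blot the precipitates for FLAG, V5 and phosphorylated S886. Use a site-specific antibody, which should give only background for the two baits carrying S886A.
5. Divide each V5 and phospho-S886 signal by the precipitated FLAG signal from that sample.
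6. Compare S399A and S886A with wild type, and then compare the double with S886A.

The last comparison matters most. S886A increases binding even with S399 intact, so some rescue could be compensation for a weakened contact or altered fold. A double that looks like wild type might still fall well short of S886A.

If S399A raises phosphorylation and the double equals S886A, the loss points to regulation. If the double recovers only partway, S399 is not essential but may still contribute. Should binding return without any phosphorylation rise in your S399A samples, suspect compensation for a separate defect. Should it fail to return in your hands, a lost contact, misfolding and another regulatory site would all remain possible.

Run the four baits, and with the expected rescue, title the figure "GEF-H1 binds IKKε without S399 when S886 cannot be phosphorylated."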